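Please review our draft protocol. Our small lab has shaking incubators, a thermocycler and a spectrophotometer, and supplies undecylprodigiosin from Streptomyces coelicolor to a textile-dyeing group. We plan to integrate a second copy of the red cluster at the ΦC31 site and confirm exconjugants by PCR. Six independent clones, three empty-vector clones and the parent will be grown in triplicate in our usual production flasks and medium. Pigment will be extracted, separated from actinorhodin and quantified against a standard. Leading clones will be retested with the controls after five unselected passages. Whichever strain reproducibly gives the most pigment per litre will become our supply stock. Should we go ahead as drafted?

What matters is finding the strain that reliably gives the most undecylprodigiosin per litre, so I'm looking for anything that could make us choose the wrong one.

Integration at the ΦC31 site isn't neutral. It interrupts a host gene, and the vector can itself shift antibiotic production. The empty-vector clones and parent will show that, and a gain is useful to us whatever its cause. Conjugation can also throw up variants, including tandem or secondary-site insertions that a simple PCR may miss. Six independent clones give a reasonable spread, and we aren't making a claim about exact copy number.

The selection antibiotic could alter growth or pigment production, or maintain a construct that would otherwise be lost. Two long copies of the cluster could also recombine. But the comparison uses our usual production medium, and retesting after five unselected passages checks directly whether the advantage lasts. Extra pigment synthesis might drain precursors and slow growth, which yield per litre already accounts for. Flask geometry affects aeration and pellet formation, but these are the very flasks we'll produce in.

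Extraction deserves a thought, since solvent also brings out actinorhodin and pH changes both pigments' spectra. We separate the two and quantify against a standard, so ordinary consistent handling covers that. Undecylprodigiosin stays largely with the mycelium, and clones might release it differently, but recoverable pigment is what we supply anyway. The dyers receive that extracted pigment, so the vector marker has no bearing on its colour.

The second copy may simply do nothing if regulation or precursor supply is limiting. In that case the parent remains a candidate and we lose only the screening effort. The risk of adopting a worse strain looks small, and I'd run the protocol as drafted.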